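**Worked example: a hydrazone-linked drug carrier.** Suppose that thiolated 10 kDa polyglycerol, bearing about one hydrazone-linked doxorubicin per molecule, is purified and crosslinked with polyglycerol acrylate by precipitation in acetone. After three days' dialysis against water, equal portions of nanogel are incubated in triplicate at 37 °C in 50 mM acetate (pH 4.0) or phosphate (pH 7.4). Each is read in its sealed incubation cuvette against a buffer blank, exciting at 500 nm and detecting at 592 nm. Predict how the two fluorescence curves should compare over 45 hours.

Nothing leaves a sealed cuvette, so I will see release only if free doxorubicin differs in brightness from bound drug. One drug per polymer sounds too sparse for self-quenching, but crosslinking packs many polymers together. A few percent of drug by dry weight implies, roughly, millimolar concentrations inside a swollen gel, enough for doxorubicin to associate and partly quench. Hydrazone cleavage should therefore brighten it as it escapes into dilute solution.

What else differs between the cuvettes? Acid might brighten drug that is still attached, which a buffer blank would not correct. However, doxorubicin's amine has a pKa near 8 and its phenols ionise higher still, so the chromophore is in essentially the same state in both buffers. Polyglycerol itself does not titrate here, and residual amines should be mostly protonated at either pH, leaving little reason for a large swelling difference. Protonation and swelling would also settle within seconds to minutes in particles this small. To mimic release, they would have to keep developing for hours, whereas I would expect only a small initial offset.

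I also cannot assume that signal losses cancel, because doxorubicin degrades faster at pH 7.4 than at pH 4. Over 45 hours at 37 °C, that could hide a little leakage or make the neutral curve sag. It could not produce a rise in the acidic sample, so it affects the size of the gap without changing its direction.

I therefore expect both curves to start at similar, partly quenched levels. The pH 4.0 curve should climb over hours and tend towards a plateau as the hydrazone hydrolyses, while the pH 7.4 curve stays low and nearly flat. I would read that divergence as acid-triggered release, although converting it to percent released would need a fully released reference.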